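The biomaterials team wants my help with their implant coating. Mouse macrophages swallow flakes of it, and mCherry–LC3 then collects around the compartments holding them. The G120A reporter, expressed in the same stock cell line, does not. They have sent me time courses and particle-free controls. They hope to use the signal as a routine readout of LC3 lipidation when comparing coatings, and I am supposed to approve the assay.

Approval means I believe the signal would vanish without lipidation. I can't tell that yet. The macrophages lipidate their own LC3, which could be preferred over G120A and conceal a route that needs no lipid. Such concealment has thin support, from a single cell line, and its mechanism is unproven, but I can test for it.

I need an Atg5 knockout of their line, with LC3-II undetectable after chloroquine. Each reporter goes separately into that line and its parent. Every combination gets flakes, vehicle or a two-hour starvation control, and has its own vehicle count subtracted. I must also see that knockouts still engulf flakes, and that any signal follows the compartment membrane, since p62 aggregates also collect LC3.

Should both reporters gather there in knockouts, the signal cannot stand in for lipidation. Should only normal LC3 in the parent respond, I can approve it for this coating. If normal LC3 alone responds in knockouts, I'll look for residual or ATG5-independent lipidation. I'll ask the team to wait for that comparison.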